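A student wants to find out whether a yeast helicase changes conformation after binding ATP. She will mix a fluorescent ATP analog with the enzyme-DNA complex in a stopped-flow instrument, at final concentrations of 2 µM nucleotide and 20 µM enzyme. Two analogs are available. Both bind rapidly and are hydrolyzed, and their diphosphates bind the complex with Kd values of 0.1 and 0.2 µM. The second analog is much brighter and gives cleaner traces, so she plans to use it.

**Question 1. When is brightness a poor guide to choosing an analog?**

It misleads when the diphosphate's Kd is near or above the enzyme concentration. Much of the product then leaves after cleavage and loses its fluorescence enhancement. If cleavage and release quickly follow a conformational change, that loss shares the change's rate and can cancel its signal.

**Question 2. Could product loss hide a step here?**

It could not to any useful degree, because both Kd values are at least a hundredfold below the enzyme concentration. The fraction of product bound is about [E]/([E] + Kd), which gives 20/20.1 for the first analog and 20/20.2 for the second. Both products remain at least 99% bound, so the difference between them is negligible.

**Question 3. What should she do?**

She should use the brighter analog, as planned, since cleaner traces make a small phase easier to resolve. She can record with saturating DNA, fit the exponentials as usual, and examine how each observed rate depends on enzyme concentration.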